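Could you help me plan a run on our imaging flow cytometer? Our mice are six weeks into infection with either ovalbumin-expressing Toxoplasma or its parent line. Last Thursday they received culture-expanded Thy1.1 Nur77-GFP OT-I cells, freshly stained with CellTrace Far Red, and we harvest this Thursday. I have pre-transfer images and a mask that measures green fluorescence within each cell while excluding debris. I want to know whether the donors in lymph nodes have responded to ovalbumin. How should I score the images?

Score loss of Far Red against the parental infection, and let that decide the answer. By day seven, expanded donors may be equally green in both infections although complete dye loss is several times commoner with antigen. A better mask cannot recover a difference that the cells do not carry.

1. Acquire draining nodes, non-draining nodes and brain separately.
2. Select focused, single CD8 cells, and identify donors by Thy1.1, because heavily divided cells lose their stain.
3. Define complete dilution using unstained host CD8 cells, then calculate the percentage of donors in that gate.
4. Subtract the parental mean from the ovalbumin mean for each node type. Require a positive difference across repeats, blocking by experiment.
5. Confirm that dye-negative donors accumulate in brain only with ovalbumin.

Distant nodes cannot supply your baseline, since they may be just as positive despite scant parasite DNA. Dilution also cannot tell you where division happened.

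Keep recording GFP. Its failure is known from one model and remains unexplained, so check whether it distinguishes your groups before using it.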